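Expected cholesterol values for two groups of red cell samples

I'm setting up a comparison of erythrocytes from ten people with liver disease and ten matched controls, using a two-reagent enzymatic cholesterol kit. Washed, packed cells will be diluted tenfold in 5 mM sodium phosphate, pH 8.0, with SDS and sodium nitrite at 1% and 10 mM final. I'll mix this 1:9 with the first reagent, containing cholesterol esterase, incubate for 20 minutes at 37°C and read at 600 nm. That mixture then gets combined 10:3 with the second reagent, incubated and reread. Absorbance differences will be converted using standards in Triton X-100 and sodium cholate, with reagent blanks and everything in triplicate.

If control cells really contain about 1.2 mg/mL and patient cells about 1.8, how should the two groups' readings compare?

We start with cholesterol in the membrane, almost all unesterified. SDS dissolves it, and we discard no pellet or extract, so it all reaches the reaction. After the overall 130-fold dilution, we have about 24 µM for controls and 36 µM for patients.

Next, the oxidase must turn it into peroxide. Could SDS prevent that? By then it is below 0.08%, and kit surfactants should take much of it into mixed micelles. Moderate slowing won't change an endpoint, so cells and standards should both convert essentially fully.

The peroxide must then make dye, but catalase, haemoglobin or nitrite could divert it. Our initial 1% SDS should largely disable catalase and, with nitrite, leave haemoglobin denatured and oxidised. Nitrite ends below 0.8 mM and competes poorly for peroxidase near neutral pH. Modest proportional losses would affect both groups alike, and erasing their difference would take nearly complete suppression.

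Finally, we read dye on top of haem colour, which our standards lack. The first reading measures that background, but the second reagent dilutes it. At equal path length, we therefore subtract 10/13 of the first reading, the usual two-reagent volume correction. Raw subtraction would lower both groups and inflate their ratio. If we top up the same plate well, the longer path already compensates.

With that ordinary blanking, we should see patients reading about 1.5 times controls, near 1.8 versus 1.2 mg/mL of packed cells.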